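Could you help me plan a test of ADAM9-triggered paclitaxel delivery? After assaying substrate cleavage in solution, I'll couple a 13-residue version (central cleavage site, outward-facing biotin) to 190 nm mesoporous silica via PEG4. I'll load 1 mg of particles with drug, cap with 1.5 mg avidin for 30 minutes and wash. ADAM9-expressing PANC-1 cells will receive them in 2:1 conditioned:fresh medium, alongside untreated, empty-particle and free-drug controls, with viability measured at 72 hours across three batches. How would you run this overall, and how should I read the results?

Cleavage in solution does not guarantee cleavage between silica and avidin. However, the peptide and PEG4 extend roughly 6 nm, comparable to a protease domain, and flexible tethers on a porous, imperfectly covered surface allow sideways access. Crowding would have to nearly abolish cleavage for 72 hours to defeat delivery, and slower release is more likely.

Attribution needs more care, because leakage or other proteases could also free paclitaxel, which acts at nanomolar concentrations. Conditioned medium may also open caps before uptake, so killing alone cannot show where or why release occurred.

The plan is workable. Confirm solution cleavage, then couple, load, cap and wash until the supernatant is nontoxic. Measure drug loading and compare release with and without recombinant ADAM9 in a buffer that keeps paclitaxel dissolved. Treat cells across a dose range matched to free drug, adding an ADAM9-knockdown arm with its own conditioned medium and free-drug curve.

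The likeliest result is dose-dependent killing by loaded particles, with empty particles near untreated values. That demonstrates delivery, while enzyme-dependent release and protection by knockdown establish ADAM9 triggering. Unchanged killing after knockdown suggests leakage or other proteases, and killing by free drug alone suggests poor loading or uncapping.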